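A cytometrist would naturally assume that T cells with less label on their new mitochondrial protein had made less of it. But during the customary warm wash, labelled protein is carried to lysosomes and its signal lost. Dim cells may simply clear it faster.

A pharmacologist might equally take more uridine in cells to mean more import. Yet a transport blocker can raise the amount, possibly by preventing the cells' own uridine from escaping. Both are treating what remains as a record of what arrived.

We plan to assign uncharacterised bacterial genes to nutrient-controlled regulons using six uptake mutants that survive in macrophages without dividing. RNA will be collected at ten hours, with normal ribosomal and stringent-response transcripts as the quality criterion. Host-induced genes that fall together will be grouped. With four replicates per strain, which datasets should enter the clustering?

The quality criterion also takes what remains as evidence of supply, though the two can diverge. Like the dye and the uridine, ribosomal transcripts are a stock, and here only a relative one. They can look normal in an uptake mutant that has stopped inducing genes altogether. The evidence covers one species, but any such mutant in our panel would pull unrelated host-induced genes into one false regulon. Cold handling or blanks would not reveal this, so qualify each strain by fresh induction:

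1. Add an anhydrotetracycline-inducible reporter to every strain, including wild type, and verify it in culture.
2. Treat separate macrophage wells at one and ten hours with 300 ng/mL or vehicle for two hours.
3. Measure viable counts and the fraction of all bacteria responding.
4. Cluster mutants that respond comparably to wild type at both times. For the others, report reduced expression without assigning regulation.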